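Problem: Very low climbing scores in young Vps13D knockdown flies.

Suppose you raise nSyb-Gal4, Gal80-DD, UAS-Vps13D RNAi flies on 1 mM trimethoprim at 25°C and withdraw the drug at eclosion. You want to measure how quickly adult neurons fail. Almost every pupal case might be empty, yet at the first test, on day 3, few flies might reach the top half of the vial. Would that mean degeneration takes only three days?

Cause: Scores like these arise because the knockdown is already running in larvae. At 25°C, trimethoprim-stabilized Gal80-DD leaves nSyb-Gal4 substantially active. Repression is enough to permit eclosion, but motoneurons have mitophagy defects before pupation, and adults emerge impaired and live only about a week. The day-3 score therefore cannot time adult degeneration.

Remedy: Repeat the cross on 1 mM trimethoprim at 18°C, holding that temperature until eclosion. Cooling weakens the driver and greatly improves repression, cutting the number of defective motoneurons roughly fivefold. Transfer newly emerged flies to drug-free food at 25°C. They will climb normally at first and decline afterward.

Baseline: Raise a control RNAi in parallel and bring the first climbing test forward to day 1. Also compare larval mitochondria and brain Ref(2)p before induction, because good climbing can hide faint leak. Expect mildly enlarged mitochondria and some extra Ref(2)p, and record both as developmental.

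Set aside the warm-reared cohort and measure the rate of decline in the flies raised at 18°C.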